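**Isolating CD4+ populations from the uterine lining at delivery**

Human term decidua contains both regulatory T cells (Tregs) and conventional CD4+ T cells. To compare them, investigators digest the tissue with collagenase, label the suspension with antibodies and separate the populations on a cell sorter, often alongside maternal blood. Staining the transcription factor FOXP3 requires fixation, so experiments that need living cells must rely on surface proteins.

Define decidual Tregs as CD25-high CD26-low. The familiar CD25-high CD127-low definition remains appropriate for blood, but misses the decidual Tregs that express CD127. Collect conventional cells across the CD25-low/intermediate range, stopping short of the Treg boundary. PD-1 should not be grounds for exclusion, since PD-1-high FOXP3-negative cells are probably ordinary effectors, and omitting them biases the fraction towards resting cells.

Findings vary between laboratories. Before adopting these gates, stain fixed aliquots for FOXP3 and Helios, and compare the purity and recovery of double-positive cells under both Treg definitions.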